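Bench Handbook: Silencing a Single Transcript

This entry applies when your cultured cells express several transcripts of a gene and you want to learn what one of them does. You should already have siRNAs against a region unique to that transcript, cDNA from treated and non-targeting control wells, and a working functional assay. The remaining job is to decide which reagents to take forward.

1. Quantify every isoform for each siRNA, because unmatched isoforms often move up or down depending on the reagent, usually less than the target does.
2. Calculate target (T) and sibling (S) levels as 2^(−ΔΔCt), and record T/S. Assuming S = 1 can misstate the skew you have created.
3. Run three independent transfections with duplicate controls, since existing evidence cannot predict a shift's size. Believe recurring shifts that exceed control variation.
4. Advance reagents that clearly reduce T and T/S. Sibling movement is acceptable, but equal falls mean whole-gene knockdown.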